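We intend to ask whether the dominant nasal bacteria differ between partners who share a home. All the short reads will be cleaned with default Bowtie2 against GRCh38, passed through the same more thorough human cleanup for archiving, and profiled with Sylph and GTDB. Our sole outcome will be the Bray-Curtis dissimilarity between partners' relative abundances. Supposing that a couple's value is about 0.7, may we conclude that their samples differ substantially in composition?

Begin with how a profile arises. A swab yields human and microbial reads, the host filter removes some, and Sylph detects species and estimates their shares from the remainder. In nasal data with this initial cleaning, a further very-sensitive-local, unpaired pass reduces the species detected per sample by around two-thirds. That matters when the outcome is richness, where every species counts as one however scarce it is.

The outcome here weights species by abundance. For profiles p and q that each sum to one, the dissimilarity is

BC(p, q) = ½ × Σ |pᵢ − qᵢ|.

First, let filtering erase species that together hold a share f of one profile, leaving the others in their original proportions. The erased species contribute f to the sum of differences between the old and new profiles.

Second, rescale the survivors to total one. Their shares rise by a combined f, so the dissimilarity between the two versions is ½ × (f + f) = f. It depends on how much abundance was lost, regardless of how many species held it.

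Third, allow any kind of change, and call the before-and-after dissimilarities of the two partners d₁ and d₂. For profiles scaled this way, the triangle inequality gives

|BC after filtering − BC before filtering| ≤ d₁ + d₂.

Fourth, use the fact that strict refiltering barely moves the overall composition of nasal Sylph profiles. Both d₁ and d₂ are therefore small, whereas creating a value of 0.7 from identical profiles would require at least one to move by 0.35 or more. This reasoning holds whether the vanished species were real organisms or false calls.

Since Bray-Curtis dissimilarity is the only outcome, no extra comparison of filters is needed. Calculate it from the archive files as planned, state the filter and reference, and read 0.7 as a substantial difference between the partners' samples.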